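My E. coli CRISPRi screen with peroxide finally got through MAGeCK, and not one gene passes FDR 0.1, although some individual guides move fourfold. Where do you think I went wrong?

My best bet is that noisy counts, often from too harsh a kill, are swamping the gene-level signal. Fourfold changes in single guides are easy to get by chance, so first plot fold change against control abundance with the non-targeting guides highlighted, and compare fold changes between replicates. Then work through these possibilities.

1. Too few cells survived or were sampled. If non-targeting guides also move fourfold and the replicates disagree, this is your problem. If the scatter is confined to low counts, remove guides with fewer than about 30 control reads and rerun. Scatter among abundant guides usually means repeating the screen.
2. Weak guides are diluting good ones. Here the movers reproduce and cluster within genes. Score genes with guides that bind the non-template strand or promoter, choosing by design rather than by result, and look for agreement across operons, since knockdown is polar. Analyze any template-strand guides separately, because their mild knockdown may reveal phenotypes for ribosomal and other essential genes whose strong guides have dropped out.
3. The comparison is wrong or underpowered. Check the sample labels, compare treated with equally grown untreated cultures, and read both the positive and negative results. Use paired analysis for matched replicates, and control guide normalization if you have a few hundred non-targeting controls.
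4. Selection or knockdown was too weak. This gives a tight distribution with a few outliers. Essential gene guides should drop out of the induced, untreated culture relative to the starting library, and if they don't, check dCas9 induction. If they do, suspect the dose, because dense cultures clear peroxide within minutes.

Look at where oxyR, katG, ahpCF and recA rank. If they lean toward depletion, there is probably real signal, and I'd test the top ten genes with two guides each despite the FDR. A reproducible lone guide with flat neighbors is more likely off-target.

For a repeat, induce for about five generations, titrate fresh peroxide at the actual screening density to give roughly 30 to 50% survival, and stop the exposure with catalase. Use three replicates and keep at least 500 survivors per guide.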